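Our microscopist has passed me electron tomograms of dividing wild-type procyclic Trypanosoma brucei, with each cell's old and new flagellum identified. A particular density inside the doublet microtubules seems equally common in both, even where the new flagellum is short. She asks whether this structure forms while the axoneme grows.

I would distrust such symmetry if it came from a C-terminal fusion, because tagging can make a late component look early, possibly by changing its 3′ UTR or its contacts. These cells are wild type, though, and we are seeing the structure directly. Neither disturbance can apply.

I'll therefore score the fraction of clearly resolved doublets containing the density, compare the two flagella within each cell, and order the pairs by new flagellum length. If the fractions match throughout growth, I'll report that the structure forms during assembly. No extra cell lines are needed.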